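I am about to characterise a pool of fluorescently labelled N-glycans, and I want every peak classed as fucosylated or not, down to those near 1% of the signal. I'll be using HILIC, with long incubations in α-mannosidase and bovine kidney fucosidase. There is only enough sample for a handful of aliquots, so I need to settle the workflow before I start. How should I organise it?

Ordinarily I would credit fucose to any peak that outlasts mannosidase but goes when both enzymes are present. The flaw is that glycans without fucose can do this too. Small GlcNAc-terminated peaks from tsetse saliva behave that way in overnight digests with Sigma-Aldrich's kidney enzyme, probably through traces of glucosaminidase in the preparation. Whether my pool and lot do the same is something I need to check.

So two portions get set aside first. One is for β-N-acetylglucosaminidase by itself. I can use the Streptococcus pneumoniae enzyme for 16 hours at 37°C, in 10 μL with 50 mM sodium acetate. A peak missing from that trace has an exposed GlcNAc.

The other stays undigested, serving as my control and my mass spectrometry sample. I can't skimp on this one, since exposed GlcNAc and fucose can occur together. I'll fit compositions using 203 Da per GlcNAc and 146 Da per fucose.

The remainder can go into the planned digests. I'll mark a vanished peak as fucosylated only when its composition says so.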